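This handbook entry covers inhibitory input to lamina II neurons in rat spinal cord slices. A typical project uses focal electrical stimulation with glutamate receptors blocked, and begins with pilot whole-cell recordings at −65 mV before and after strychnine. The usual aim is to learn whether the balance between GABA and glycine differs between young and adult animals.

1. Collect a full voltage series in every neuron. The two components may reverse 10–15 mV apart and as far as 30 mV below calculated ECl, so one holding potential can conceal either and distort an age comparison.
2. Use caesium and QX-314 internally to reduce intrinsic currents. Stimulate late in steps spanning −105 to +15 mV, randomizing their order to spread out drift.
3. Run the series again in strychnine to isolate GABA-A current. Finish by adding gabazine, which should abolish the response.
4. Subtract a cubic fitted to the surrounding baseline to remove leftover voltage-gated current. Keep the averaging window constant, because the components decay differently.
5. Correct for junction potential and series resistance, so that control minus strychnine gives glycine current at matching voltages.
6. Fit each component with a spline to allow for rectification. Use the slopes at −60 mV to compare g_GABA/(g_GABA + g_gly) between ages, since a slope remains measurable where current vanishes.
7. Inspect both zero crossings, because findings differ among labs and may not apply to dorsal horn. If they coincide, current ratios will do.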